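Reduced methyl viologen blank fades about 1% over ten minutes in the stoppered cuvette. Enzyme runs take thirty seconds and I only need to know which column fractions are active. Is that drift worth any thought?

No, that drift is fine. A 1% fade over ten minutes is about 0.05% during a thirty-second run, far below anything you'd call an active fraction. It is probably a trace of oxygen getting past the stopper, and such a slow fade means your cuvette is well sealed.

The oxygen you inject with each sample matters more, because air-saturated fractions bleach a little reduced viologen straight away. Inject the same volume of column buffer once to see the size of that step, then score fractions by the continuing slope after mixing. Keep the additions small, around 5 to 10 µL per mL, and carry on pooling the ones that clearly beat the buffer.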